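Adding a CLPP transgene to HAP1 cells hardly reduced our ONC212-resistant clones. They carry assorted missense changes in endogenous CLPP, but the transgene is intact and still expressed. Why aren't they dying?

My best bet is that the mutant proteins are dominant negative. ONC212 kills by activating ClpP, which assembles from two seven-subunit rings. Even ordinary assembly-defective subunits can trap wild-type ones in inactive complexes, so an extra copy covers null alleles but may barely lower the resistance frequency. Recovering assorted missense changes rather than frameshifts and stops fits that well.

The next possibility, which would compound the first, is that the transgene makes too little functional mitochondrial protein. Blot for the mature, processed form, and check that the construct resensitizes CLPP knockout cells. An N-terminal tag can block import, so untagged is safest. Also compare endogenous and transgene expression with and without ONC212. A drug-induced native copy can swamp a transgene, though that may not happen in HAP1. Less likely, the clones have a second resistance mechanism.

The quickest discriminating test is to knock out only the endogenous allele in two or three clones, using a guide across an intron-exon junction that the cDNA lacks. Restored killing implicates the mutant protein. Confirm by expressing those variants in parental cells alongside a wild-type control, which should show resistance with the variants only. If the transgene works but removing the mutant changes nothing, sequence the clones against the parent.

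For another selection, stronger wild-type expression may dilute the mutant subunits, but the transgene can itself mutate to a dominant form, so pilot first and sequence both copies in survivors. If you want other resistance genes, a CRISPR knockout screen in cells carrying a guide-resistant CLPP transgene is cleaner, because engineered knockouts should far outnumber these spontaneous mutants.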